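Uranyl can leave a bacterial culture's early heat output almost normal while sharply altering a later phase of growth. Even within one growth rate, a higher maximum can offset poorer apparent nutrient affinity. What I take from this reading is that one summary figure may conceal large changes in its ingredients.

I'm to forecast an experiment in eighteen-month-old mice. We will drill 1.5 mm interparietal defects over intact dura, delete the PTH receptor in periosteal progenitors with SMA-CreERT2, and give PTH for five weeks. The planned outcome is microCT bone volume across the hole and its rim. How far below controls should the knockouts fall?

This outcome also has ingredients that may respond unequally. Bone-forming surfaces stand in for the culture's metabolic components, and scanned volume for its single rate. Untargeted growth and the old rim would mute any loss, even without offsetting it. I suspect a small, perhaps nonsignificant gap, which we could misread as showing that the receptor is unnecessary.

My anchor is the adult parietal defect. There, about three fifths of new bone is dural, SMA-CreERT2 mostly misses it, and a pooled scan can hide a real deficit. I can't transfer that fraction to another bone and age, so I'll remeasure it and map labelling in injured reporters, with matching tamoxifen doses. Then I'll trace outer, leading-edge and dural new bone separately on central sections, making the labelled sites primary. Any loss should follow that map.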